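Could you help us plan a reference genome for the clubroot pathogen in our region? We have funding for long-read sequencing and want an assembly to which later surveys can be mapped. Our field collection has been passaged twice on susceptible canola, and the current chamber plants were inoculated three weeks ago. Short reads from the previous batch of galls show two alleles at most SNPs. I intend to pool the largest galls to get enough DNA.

Pooled galls would give you an assembly stitched from several genotypes, so make an isolate first. Raise it from all the spores in one host cell. Despite their number, these usually yield a nearly pure isolate, and they establish far more reliably than single spores.

1. Wait until about week five for mature, undecayed galls, and reserve parental tissue.
2. Digest fresh, chopped galls in protoplast buffer containing 1% cellulase and 0.5% pectolyase, shaking gently for 90 minutes in the dark at room temperature.
3. Pick several intact, spore-packed cells with no internal boundaries. Rinse each through water drops until free spores disappear.
4. Gently bead-vortex each in 100 µL of water for about 12 minutes. Inoculate its own pot of three six-day-old susceptible seedlings and grow them for five weeks.
5. Sequence purified parent and isolate spores to 40× or more. Filter identically, at depth ≥10 and minor-allele frequency ≥5%, and divide mixed SNPs by all called SNPs.

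Spend the long reads only on an isolate scoring about 1% or less. Describe it as nearly pure, since rare genotypes can go undetected.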